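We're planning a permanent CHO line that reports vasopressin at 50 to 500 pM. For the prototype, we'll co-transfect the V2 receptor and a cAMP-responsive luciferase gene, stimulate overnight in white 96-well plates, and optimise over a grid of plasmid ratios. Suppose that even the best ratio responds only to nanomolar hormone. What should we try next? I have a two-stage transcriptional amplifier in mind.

Every square of your grid would share one property: each well sums over cells holding very different numbers of plasmids. Such scatter can distort expression, background and inducibility, and changing the ratio shifts the mean without making the cells alike. A whole grid can therefore fail without showing that the circuit is at fault.

With an angiotensin II sensor in HEK-293T cells, transient delivery can understate sensitivity by over two orders of magnitude, probably for this reason. I can only suspect the same of V2 in CHO, since the evidence covers one receptor and one host. If it carries over, you'd be amplifying a circuit that is already good enough.

So next, integrate at least the receptor and measure the EC50 in the selected pool. Put it under a constitutive promoter in a Sleeping Beauty transposon, deliver it with transposase, and select for about ten days at a drug concentration that kills your untransfected CHO cells. Transfect the reporter into the survivors, then test vehicle and 1 pM to 10 µM vasopressin beside co-transfected and receptor-free cells, with identical medium and timing.

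If delivery is the limitation, the pool's curve should lie to the left. Check for graded responses at 50 to 500 pM, screen a few dozen clones if these are marginal, and turn to the amplifier only if those fall short.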